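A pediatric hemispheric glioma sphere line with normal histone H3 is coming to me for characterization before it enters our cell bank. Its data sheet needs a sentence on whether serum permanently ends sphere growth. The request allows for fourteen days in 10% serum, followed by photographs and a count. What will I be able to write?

If the cells flatten, I can safely write "attached, with no spheres at day 14." Writing "permanently differentiated" would overreach. Some H3K27M lines also flatten, then regrow spheres after weeks of cell death, and this different tumor type could do likewise.

I need a few flasks kept in serum through any die-off, with floaters retained and spheres counted at weeks four to five. If none appear, I will watch until week ten and report only "no regrowth within ten weeks." The data sheet will wait for those flasks.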